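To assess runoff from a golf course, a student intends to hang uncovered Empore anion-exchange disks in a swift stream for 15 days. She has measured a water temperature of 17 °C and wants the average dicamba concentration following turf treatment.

**What threatens her samples most?**

Bare disks can begin deteriorating after roughly seven days, becoming difficult to handle or extract. Extract cleanup cannot repair them. Evidence for this timing is limited, so she should test spares in her stream.

**When are uncovered disks appropriate?**

They suit presence-or-absence checks lasting one to four days.

**Would covering them justify 15 days?**

It would not by itself, since covered disks can be halfway to equilibrium by day six. She should fit 0.2 µm polyethersulfone membranes, calibrate with them fitted, and retrieve while dicamba uptake remains linear.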